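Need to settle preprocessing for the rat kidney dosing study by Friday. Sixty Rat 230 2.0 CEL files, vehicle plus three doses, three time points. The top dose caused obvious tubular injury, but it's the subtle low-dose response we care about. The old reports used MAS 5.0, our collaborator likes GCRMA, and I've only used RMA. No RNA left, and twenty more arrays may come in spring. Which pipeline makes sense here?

I'd use RMA and limma, with the primary analysis normalized on just the vehicle and low-dose arrays from all three time points. RMA forces arrays to share one distribution, so badly injured kidneys could distort the small changes you care about. Run a second RMA on all sixty for the dose-response picture, and check that your low-dose hits hold in both.

GCRMA compresses fold changes less, but can be erratic for faint probe sets, so keep it as a sensitivity check. MAS 5.0 is too noisy at low intensity, though useful for comparison with the old reports and for detection calls. Keep probe sets called present in at least as many arrays as your smallest group.

Check NUSE, RLE and principal components first, without discarding top-dose arrays simply for looking different. Also inspect MA plots by array and contrast, because RMA can leave intensity-dependent skew that mimics or hides subtle responses. If they tilt or bend, apply global rank-invariant set normalization to the unfiltered RMA values, which subtracts from each array a lowess curve fitted to the same 5,000 iteratively selected, rank-stable probe sets.

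Compare each dose with its time-matched vehicle at 5% FDR, including processing batch where possible and using arrayWeights, since you can't repeat weak arrays. Havcr1, Lcn2 and Clu will help flag early injury, and camera can detect pathway shifts when few individual genes pass.

In spring, rerun the script with the new CEL files and a batch term. If Friday's values must stay fixed, save the RMA reference quantiles and probe effects, plus any invariant set and its reference values, to apply later. Ask now for vehicle controls among those twenty, or batch and treatment may be inseparable.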